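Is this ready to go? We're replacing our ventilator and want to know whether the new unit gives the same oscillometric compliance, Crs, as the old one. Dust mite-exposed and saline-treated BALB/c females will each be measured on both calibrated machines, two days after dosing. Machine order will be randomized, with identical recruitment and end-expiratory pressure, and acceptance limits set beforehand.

Gentle perturbations report on only part of a system's behavior, so they can make a diseased lung look healthy. Your exposed mice may well lose about 35% of their full-range compliance, measured after degassing, while Crs slips only about 3%.

That would matter if you were judging whether their lungs were normal. You are asking whether two machines return the same number from the same mouse, and any unseen deficit accompanies that mouse to both.

Run it as written. Plot each animal's difference in Crs against its mean, and compare the bias and limits of agreement with your acceptance limits.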